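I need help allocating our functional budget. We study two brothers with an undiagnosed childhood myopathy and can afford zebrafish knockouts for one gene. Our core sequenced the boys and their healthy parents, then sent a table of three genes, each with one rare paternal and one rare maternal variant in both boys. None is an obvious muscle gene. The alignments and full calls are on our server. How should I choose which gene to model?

Rebuild the table before ordering reagents, because the causal gene may be absent from it. It appears to require a successful call in each parent. A carrier miscalled as reference, which happens more readily in low-complexity sequence, would remove a gene even though both boys have both alleles.

1. Ask the core for all genes containing at least two rare heterozygous coding or splice-region variants shared by the brothers, with no parental restrictions.

2. Add parental calls to establish phase and priority, retaining variants of unknown origin.

3. Examine those sites in everyone's reads, including confident reference calls. Weigh allele counts, coverage, strand balance and local indels. A parent showing the boys' pattern may complete a pair. Use unrelated samples to recognize artifacts, and leave poorly covered sites unresolved.

4. Explain every difference between the two tables, and establish segregation by Sanger sequencing.

Then choose among confirmed pairs using predicted damage, muscle expression, RNA evidence for splice variants and the presence of a zebrafish ortholog. The shortlist may stay the same, but checking costs far less than modeling the wrong gene.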